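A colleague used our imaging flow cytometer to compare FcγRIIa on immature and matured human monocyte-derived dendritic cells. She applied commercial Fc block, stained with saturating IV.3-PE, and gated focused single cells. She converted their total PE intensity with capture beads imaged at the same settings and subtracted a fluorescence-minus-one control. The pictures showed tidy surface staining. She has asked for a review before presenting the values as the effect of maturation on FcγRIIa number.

The stain needs repeating with FcγRIIb blocked. These cells can express both receptors, and maturation can shift the balance. IV.3 favors IIa, but at counting concentrations it also labels IIb. Her values therefore approximate IIa plus whatever share of IIb was bound. Images cannot separate the two, since both are on the membrane. Her background tube contains no IV.3 and so misses the problem, and her Fc block does not stop binding through the antibody's antigen-binding sites. A weaker stain would fail to fill IIa.

I recommend the following repeat, with the times treated as starting points.

1. Establish saturation separately for cells and beads.
2. Put freshly washed cells in azide buffer on ice, so the antibodies do not change surface expression.
3. Keep the Fc block, provided a comparison with and without it shows that detection is preserved. Human TruStain FcX is a reasonable choice.
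4. Give every measurement tube, in both culture conditions, 10 µg/mL unlabeled 2B6 for 15 minutes. This is the essential change. Use aglycosylated N297Q antibody to minimize binding through its own Fc.
5. Add saturating IV.3-PE and gating antibodies with the 2B6 still present. Wash cold after 20 minutes.
6. Image anti-mouse beads stained that day with the same IV.3 concentration, keeping the settings identical.
7. Regress log capacity on log intensity, convert the cell values, and subtract the converted fluorescence-minus-one result.
8. Label the output as antibody-binding sites per cell, which may be as little as half the receptor number.

Other groups have had inconsistent results on this point, so she should test it on her own bench. In fresh blood leukocytes, 2B6 should leave monocytes essentially as bright and B cells nearly blank, with more added if B cells stay positive. Blocked and unblocked dendritic cells from each condition will then show how far her first estimates were inflated.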